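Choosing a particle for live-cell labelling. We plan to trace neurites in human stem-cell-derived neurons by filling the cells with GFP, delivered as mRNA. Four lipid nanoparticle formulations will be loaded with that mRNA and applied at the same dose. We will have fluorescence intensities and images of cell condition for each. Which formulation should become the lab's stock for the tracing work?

Fluorescence readings arise when particles release mRNA into cells, which translate it into GFP.

1. Identify the final cargo. This matters because, in these neurons, brightness can misrank particles intended for Cas9 mRNA and guide, which must be compared on editing. Here the final cargo is GFP mRNA itself.
2. Inspect the cells for toxicity, because damaged neurites are of little use for tracing.
3. Rank by fluorescence as usual, since that is the very result the work needs. Stock the brightest formulation that leaves the neurons healthy.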